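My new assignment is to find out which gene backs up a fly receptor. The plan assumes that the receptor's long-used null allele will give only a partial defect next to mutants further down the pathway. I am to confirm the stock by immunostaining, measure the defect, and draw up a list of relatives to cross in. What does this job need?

An allele can stain negative without being a protein null. I know that drpr^CR1 retains short Draper isoforms, and that even the classic drpr^Δ5 shows bands of those sizes in adult heads. Their contribution to phenotype is unsettled, and my receptor needs its own evidence.

So I'll run a Western on the relevant tissue with a wild-type lane. I'll also score allele-over-deficiency flies alongside homozygotes and wild type. If the defect deepens, I'll suspect remaining activity, remove an exon common to all isoforms, confirm protein loss and rescore before crossing in any relatives.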